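Someone mapping a transcription factor would naturally call a site empty if two antibody-based surveys found nothing there. However, both crosslink the factor to DNA and then pull it out, and both can miss occupied sites near transcription starts, possibly because the initiation machinery obstructs them.

A clinical microbiologist can be similarly reassured by two blank smears from a flagged blood culture. Yeasts can escape both stains, possibly because their few, clumped cells never reach the slide. Repetition helps little when the repeat can fail for the original reason.

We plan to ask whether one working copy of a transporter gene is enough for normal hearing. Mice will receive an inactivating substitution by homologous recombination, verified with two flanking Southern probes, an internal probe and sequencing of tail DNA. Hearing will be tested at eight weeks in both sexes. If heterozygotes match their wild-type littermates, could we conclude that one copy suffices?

That conclusion needs a count, and every check listed reports only local structure. Tests that overlook the same thing will endorse the same error. Here, as with the bound factor or the yeast, something could be present yet overlooked: a normal copy kept in a tandem duplication that extends past the restriction sites. The untargeted chromosome masks it. Such mice could hear well because they still have two working copies.

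Correct fragments and a mixed peak therefore do not establish that a copy was replaced. Before interpreting the hearing tests:

1. Assay the mutated exon and a reference locus by quantitative or digital PCR in carriers and wild types.
2. Divide the carrier's target/reference ratio by the wild type's and multiply by two. Expect two for replacement and three for a retained copy.
3. Alternatively, cross to a null lacking that exon, and confirm that knock-in/null pups have no normal band.
4. If either test is abnormal, withhold the claim and sequence the genome, preferably from a homozygote.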